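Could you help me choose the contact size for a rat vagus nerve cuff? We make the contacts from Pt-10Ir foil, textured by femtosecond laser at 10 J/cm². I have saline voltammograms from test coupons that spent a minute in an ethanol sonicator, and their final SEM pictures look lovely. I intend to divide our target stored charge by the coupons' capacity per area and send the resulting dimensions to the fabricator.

Remeasure on fresh coupons cleaned with CO₂ snow before fixing the dimensions. Your wash can fracture the pillars, removing bits as big as 5–10 µm that pictures taken only afterward will not reveal. Your capacity per area is therefore probably lower than it need be, which would make the contacts unnecessarily large. Snow stabilizes about equally well and usually spares more capacity, though pieces up to 2–4 µm are still lost.

1. Mount the coupons firmly, with the jet about 30° to the stage. Compare identical fields before and after spraying, and use just enough to clear the nanoparticles.
2. Run 45 cycles in phosphate-buffered saline, from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s, on three or more coupons each of sprayed, sonicated and uncleaned foil. Reimage to see which stay stable.
3. Integrate |I| over one cycle's duration and divide by geometric area.
4. Size the contacts from the best stable condition. Uncleaned values are inflated by detachable particles.

Treat the dimensions as provisional, since durability after implantation is untested.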